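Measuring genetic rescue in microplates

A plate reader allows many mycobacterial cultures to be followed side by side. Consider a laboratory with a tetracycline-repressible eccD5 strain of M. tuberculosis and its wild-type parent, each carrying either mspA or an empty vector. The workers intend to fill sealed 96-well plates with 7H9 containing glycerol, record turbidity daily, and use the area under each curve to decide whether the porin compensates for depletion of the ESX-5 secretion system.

The choice of medium matters most. Standard 7H9 contains about 4 µM copper and 3.5 µM zinc, and either can inhibit a porin-expressing knockdown. The resulting lag shrinks the area under the curve and understates rescue, even in a copper-free formulation. Both metals must be omitted.

1. For each litre, dissolve 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂. Include 0.5% glycerol and 0.01% tyloxapol, but no albumin or Tween.
2. Check that wild type gives a readable signal, since growth will be slower and sparser. If necessary, supply 40 mg/L ferric ammonium citrate throughout, as iron is tolerated.
3. Expose the cultures to be repressed to 100 ng/mL anhydrotetracycline for three days. Wash all cultures, seed at OD600 0.01, and renew the drug weekly.
4. Lay out all four strains with and without repression, including glycerol-free wells. Keep antibiotics identical, because kanamycin can chelate copper.
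5. In additional wells, restore copper sulfate hydrate (1 mg/L), zinc sulfate hydrate (1 mg/L) or ferric ammonium citrate (40 mg/L) individually.
6. Compare strains within each medium. Suspect metals whenever the unrepressed porin strain trails its empty-vector partner. Wild type with MspA grows normally and gives no warning.
7. Score rescue when the repressed porin strain tracks unrepressed controls, the repressed vector strain stays inhibited, and glycerol-free wells show no growth. Inspect the curves too, because late growth can reflect adaptation or suppressors.
8. Verify EccD5 depletion by immunoblot, and confirm retention of the lipid PDIM, whose loss also raises permeability.

The porin probably admits metals that these cells cannot detoxify, but this is unproven. The evidence covers one strain on glycerol, with no known toxicity threshold, so the add-back wells are needed to establish what another strain tolerates.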